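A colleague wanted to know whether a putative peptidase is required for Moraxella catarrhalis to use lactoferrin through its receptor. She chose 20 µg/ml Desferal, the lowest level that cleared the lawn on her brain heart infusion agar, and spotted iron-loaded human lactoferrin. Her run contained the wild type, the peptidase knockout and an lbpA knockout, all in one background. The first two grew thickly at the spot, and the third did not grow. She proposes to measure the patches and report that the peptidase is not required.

She should go ahead with the measurement at 20 µg/ml and report the result as planned.

Choosing the lowest concentration that clears a lawn causes trouble when cells can still feed at the spot without the receptor. That can happen with transferrin, which probably lets some iron escape to other transporters. A receptor knockout then grows too, and a healthy candidate knockout says nothing about the pathway. Her lbpA knockout, however, failed in the very run she is interpreting. This fits the tighter grip that lactoferrin has on iron, and it shows directly that her patches depend on LbpA. She has no reason to repeat the work with more chelator.

The usual procedure will provide the numbers. She should dilute log-phase cultures of the three strains to OD600 0.05, without starving them of iron beforehand, and spread 100 µl of each on her existing agar formulation. Each plate then receives 5 µl of iron-loaded lactoferrin at 50 mg/ml, placed directly on the surface, with buffer and non-host transferrin spots as negative controls. If her first run used a different protein dose, she should keep that dose. After incubating as before, she should suspend each patch in 1 ml of buffered saline and measure its OD600, collecting five or six replicates per strain. The lbpA knockout stays in each repeat and belongs in the figure, because it lets a reader see that the growth is receptor-dependent.

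Her report should say that the peptidase is not required for LbpA-dependent growth on lactoferrin in this strain, on this medium, at this Desferal concentration. That wording leaves room for a minor contribution under harsher iron restriction. It also makes no claim about transferrin, which would need its own receptor control. For the question she asked, her design and her interpretation are sound.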